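Can more sample give a detector less to count? Protein nanopores identify certain peptide pollutants by the brief interruptions they cause in an electric current. Add too much, especially of a greasy variant, and the pore stays blocked, possibly because molecules stick or enter in succession. With clingy materials, the amount supplied is a poor guide to the amount usable.

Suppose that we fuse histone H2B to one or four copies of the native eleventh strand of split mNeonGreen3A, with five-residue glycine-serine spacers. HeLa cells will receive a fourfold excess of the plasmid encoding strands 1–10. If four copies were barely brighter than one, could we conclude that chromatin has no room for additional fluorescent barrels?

The array holds several hydrophobic segments close together. Such segments tend to bury themselves against one another, out of reach of their partners. Copy number here corresponds to peptide loading, and completed barrels to countable events. We could therefore blame chromatin for a fault in the tag, although, unlike the nanopore sample, tethered strands cannot be diluted apart.

The conclusion would be unsafe. Four native copies give only about 1.3 times the signal of one, probably because they self-associate. Delete the dispensable aspartate and two methionines from the end of every repeat, keeping positions 1–13 and the spacers. Add one or two terminal aspartates, with or without tyrosine at position 12. Measure these variants as H2B-fused arrays beside the native array, normalising to a reference fluorophore from the same transcript.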